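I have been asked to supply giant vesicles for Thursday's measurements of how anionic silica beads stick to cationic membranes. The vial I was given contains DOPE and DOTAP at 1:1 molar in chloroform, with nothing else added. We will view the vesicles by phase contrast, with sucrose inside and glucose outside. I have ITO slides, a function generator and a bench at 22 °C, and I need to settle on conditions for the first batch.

Most people would start by electroforming on the bench, since both lipids are fluid there. Is there any reason for me to do otherwise?

Swelling also needs bilayers that can separate. That becomes a problem when DOPE/DOTAP carries around 5 mol% of an aromatic dye, which encourages connections between bilayers from roughly room temperature upward. Such a film should be swollen near 3 °C. My vial holds only the two lipids, though, and the image contrast comes from the sugars. Equimolar DOPE/DOTAP by itself is lamellar from 4 to 60 °C, so I have no reason to set up a chiller.

I will spread a thin film on clean ITO, dry it under vacuum and swell it in sucrose at 22 °C, adjusting the AC amplitude as I would for any charged film. Then I will dilute into glucose of equal osmolality and inspect what settles. If someone later wants a heavily labeled version, I will reconsider the temperature. Thursday's batch goes ahead on the bench.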